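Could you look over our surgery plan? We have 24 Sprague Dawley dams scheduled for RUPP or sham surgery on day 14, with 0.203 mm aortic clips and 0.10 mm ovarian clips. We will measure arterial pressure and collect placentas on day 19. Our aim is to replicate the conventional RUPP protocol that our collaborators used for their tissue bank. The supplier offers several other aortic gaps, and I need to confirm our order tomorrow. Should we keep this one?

Yes, order the 0.203 mm clips. Gap choice becomes a problem when someone needs a specified moderate fall in aortic flow and assumes that the customary clip delivers it. You are reproducing the conventional preparation, so its gap is the correct one, and you do not need a sizing pilot.

First, match your collaborators' clip design, placement and dam weights, and check each opening against the spacer. Give the shams the same anesthesia and vessel exposure.

Next, inspect hindlimb function during recovery and daily afterward, following your approved humane endpoints. Allow for paraplegia in somewhat under one in ten clipped dams. More than half of a litter may be lost, which matters when you estimate how many placentas you can collect.

On day 19, measure pressure as your collaborators did, count live and resorbed fetuses, and compare groups with the dam as the experimental unit.

Finally, state the gap in your methods and describe the restriction as severe. A wider clip might change the hypertension and make your samples harder to compare with the bank.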